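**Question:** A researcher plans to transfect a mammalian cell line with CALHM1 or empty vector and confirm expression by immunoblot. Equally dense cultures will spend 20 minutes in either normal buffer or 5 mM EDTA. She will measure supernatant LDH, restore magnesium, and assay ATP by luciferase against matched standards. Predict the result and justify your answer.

**Model answer:** Cell damage could spill ATP, but the LDH measurement already tests for it.

A subtler issue is that expression stands in for arrival at a membrane, and proteins can stall along the way. In darkened leaf cells, for example, a chloroplast protein can fail to enter its target membrane, probably for want of a light-generated proton gradient. Within the CALHM family, CALHM6 gives a false negative on brief calcium removal, probably through intracellular retention, and is instead assayed over three hours of immune stimulation in normal medium.

Such an error requires that too little channel be available at the surface. This experiment uses CALHM1, which reaches the plasma membrane of transfected cells and opens when external calcium falls. EDTA should therefore raise ATP clearly more in CALHM1 cultures than in vector controls, and she should perform the assay as written.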